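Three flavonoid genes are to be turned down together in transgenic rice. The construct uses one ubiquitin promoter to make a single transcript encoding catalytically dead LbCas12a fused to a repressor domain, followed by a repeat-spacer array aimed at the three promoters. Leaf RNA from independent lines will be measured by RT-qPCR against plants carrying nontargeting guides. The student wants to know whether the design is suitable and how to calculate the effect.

Start from what produces the signal. In a knockout experiment, a T0 plant is complete only if both alleles at every site have been cut and mutated. If a fraction f of lines achieve this, n lines all fail with probability (1-f)^n, so 95% confidence requires n ≥ ln(0.05)/ln(1-f). In rice, bringing f near one calls for a separate Pol II guide cassette with ribozymes around every crRNA.

Here the enzyme is catalytically dead. The signal comes from bound repressor lowering transcription, so there are no mutant alleles to accumulate and no f to maximize. Single-transcript designs are effective for repression, and the student should keep this one.

The usual calculation follows from PCR doubling its product each cycle. Halving the starting RNA delays the threshold by one cycle. Subtract the reference gene's Ct from the target's to get ΔCt, then subtract the control plants' mean ΔCt to get ΔΔCt. Relative expression is 2^(-ΔΔCt), provided amplification is close to fully efficient.

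Results with these layouts are not uniform across labs, so confirm repression of each gene in several independent lines.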